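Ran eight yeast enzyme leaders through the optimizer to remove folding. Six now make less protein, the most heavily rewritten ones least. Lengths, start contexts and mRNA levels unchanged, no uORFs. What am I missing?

My best bet is that the optimizer added repressive C-rich motifs. Yeast enzyme leaders are usually A-rich and barely folded already, so there was little to gain. I'd suspect these, in order:

1. It added C-rich stretches. Once G is depleted, C has little to pair with and scores well, so heavier rewriting can add more UCC and ACCAC, motifs that may repress yeast translation. Exclude both, including at junctions, cap C near the native level and favor A.
2. It erased helpful elements, such as A-rich tracts or U runs that bind eIF4G. Restore and lock these.
3. It created very long A runs, which can repress. Break up any of about 12 or more.
4. It introduced near-cognate starts that an AUG-only scan misses. Remove new UUG, CUG, ACG or AUU triplets with A at -3.

Align each design with its parent and plot protein fold change against motifs and C gained, using the two unharmed leaders for comparison. Then rebuild your worst two in two ways, changing the new Cs to A in one (removing the new motifs without creating AUGs or long runs) and restoring the lost native tracts in the other. Run these beside the native and optimized versions, with three transformants each. Rescue by the first points to the motifs or composition, and by the second to lost elements.

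If neither works, swap halves with the parent to map the effect, since changes near the cap may also alter ribosome recruitment, or keep the native leaders and disrupt only convincing hairpins.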